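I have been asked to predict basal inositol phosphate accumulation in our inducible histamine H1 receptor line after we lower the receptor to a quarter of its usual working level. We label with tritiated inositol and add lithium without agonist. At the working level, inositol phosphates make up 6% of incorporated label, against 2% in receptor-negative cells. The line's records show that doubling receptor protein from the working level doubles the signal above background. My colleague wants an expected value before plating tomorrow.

My first question is whether I can scale the signal with the protein. That fails when a strongly constitutive receptor, such as US28, is abundant enough to behave as though most of it were spare. A tenfold reduction can then leave about half the signal, probably because a little receptor nearly saturates something downstream. The warning sign would be a response that flattens as expression rises.

Here, though, doubling the receptor doubles the net signal. A pathway near its ceiling could not do that. Our working level is on the proportional part of the curve, and lowering expression takes us even further from saturation. Ordinary scaling is appropriate.

I only need to handle background correctly. The receptor contributes 6 − 2 = 4 percentage points. A quarter of that is 1 point, and adding the background back gives 3% of incorporated label.

I will tell my colleague to expect about 3%, which is a quarter of the receptor-dependent activity. We can plate as usual, with receptor-negative wells alongside.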